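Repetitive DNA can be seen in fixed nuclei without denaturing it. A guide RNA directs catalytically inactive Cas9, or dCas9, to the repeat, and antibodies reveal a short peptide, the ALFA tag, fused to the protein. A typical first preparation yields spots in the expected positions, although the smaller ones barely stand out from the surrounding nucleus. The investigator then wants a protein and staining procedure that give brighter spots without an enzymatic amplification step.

Build the protein with six ALFA tags at each terminus. The order is six tags, dCas9, six tags and a histidine purification tag, with five-residue glycine-serine linkers between ALFA copies.

Short arrays seem a sensible way to protect dCas9, but they cost signal. Three adjacent tags are no brighter than one, possibly because antibodies crowd each other. From three to twelve tags, brightness rises almost proportionally, so six per end gives about twice the signal of three per end. Twelve per end gives weaker labelling and more background, perhaps by impairing dCas9. Dividing the tags between the ends helps only slightly, and short linkers add nothing measurable.

Assemble the ribonucleoprotein with Atto550-labelled tracrRNA. Bind it to the nuclei, wash, post-fix and block as in ordinary CRISPR-FISH. Apply minibody, an anti-ALFA nanobody fused to rabbit Fc, at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber. Directly labelled nanobody is a poor substitute, since it gives no obvious gain with up to six tags. Wash three times for five minutes in PBS. Apply Alexa 488 anti-rabbit antibody at 1:100 for one hour at 37°C, wash again, dehydrate, air-dry and mount with DAPI. Titrate both antibodies against a no-guide control, as these dilutions may not be optimal.

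Confirm that green and red foci coincide. To compare constructs, match protein concentrations and measure 25 to 50 nuclei each, taking background inside the nucleus but outside the foci.

Relative signal = (green foci − green background) / (red foci − red background).

This ratio compensates for slide variation but can conceal poor DNA binding, so inspect absolute brightness and background too.

The supporting evidence is confined to an abundant plant centromere repeat and does not cover single-copy targets or live cells. Longer linkers and totals between twelve and twenty-four tags remain untested.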